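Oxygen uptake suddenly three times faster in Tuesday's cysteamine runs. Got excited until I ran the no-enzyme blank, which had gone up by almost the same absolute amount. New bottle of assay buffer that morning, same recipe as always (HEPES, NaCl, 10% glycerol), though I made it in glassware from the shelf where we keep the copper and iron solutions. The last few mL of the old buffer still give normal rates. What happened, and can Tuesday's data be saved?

The new buffer almost certainly picked up copper or iron from the glassware. Both catalyze cysteamine oxidation, copper especially, and that consumes oxygen without any enzyme. The equal rise in the blank and the normal rates in old buffer both fit.

To confirm, run no-enzyme blanks in the suspect buffer with and without 0.1 mM DTPA, or EDTA if that is all you have. A fall toward the usual background points to metal. Remake the buffer in fresh plastic or acid-washed glass, and test a blank before using it. If that is still high, check the water and any new reagent lots. Keep chelators out of the enzyme runs unless you have tested them, since they can remove the active-site iron.

Tuesday's data may be usable as rough estimates if you have blanks in the same buffer at each cysteamine concentration. Subtract those from the initial slopes and see whether a standard condition matches previous days. Keep the suspect bottle until you have run any missing blanks.

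I would still repeat anything intended for kinetic constants or publication. You are subtracting a background larger than the signal, and the side reaction consumes substrate and can generate peroxide, which may have affected the enzyme. In future, recording a minute of baseline with cysteamine before adding enzyme will give every run its own blank.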